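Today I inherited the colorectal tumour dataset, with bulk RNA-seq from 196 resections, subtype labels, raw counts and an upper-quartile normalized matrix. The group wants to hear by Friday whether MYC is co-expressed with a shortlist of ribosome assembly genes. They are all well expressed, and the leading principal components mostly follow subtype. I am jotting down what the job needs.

I can't assume these counts grow proportionally with depth. Where they don't, scaling leaves a depth trend that leading components can miss. Matching trends inflate a pair's correlation, while opposing trends can bury it.

So first I'll Spearman-correlate every normalized gene with log library size, taken from filtered raw counts. Chance puts roughly 5% beyond ±2/√n, here ±0.14. A clear excess means correcting gene-wise, with RUV-III on pseudo-replicates or, more simply, by correlating residuals from each gene's regression on log library size. Afterwards I'll check that the subtypes survived, since confounded biology disappears too.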